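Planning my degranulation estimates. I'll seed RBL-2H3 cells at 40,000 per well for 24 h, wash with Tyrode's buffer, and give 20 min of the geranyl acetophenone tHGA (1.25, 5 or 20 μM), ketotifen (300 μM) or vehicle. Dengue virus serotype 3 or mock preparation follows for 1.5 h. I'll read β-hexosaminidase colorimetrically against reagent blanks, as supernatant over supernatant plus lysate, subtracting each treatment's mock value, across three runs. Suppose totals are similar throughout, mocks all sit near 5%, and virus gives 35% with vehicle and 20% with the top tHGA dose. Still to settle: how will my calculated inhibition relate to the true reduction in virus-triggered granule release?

β-Hexosaminidase is stored in granules and leaves with their contents, so supernatant activity divided by total activity gives the fraction released, independent of cell number. Subtracting each mock removes spontaneous release.

Could tHGA mimic inhibition by blocking the enzyme or damaging cells? Blocking the enzyme in the supernatant would lower the totals, while drug-induced leakage would raise its mock value. Totals are steady and mocks stay near 5%, so neither is appreciable.

Net release is 35 − 5 = 30% with vehicle and 20 − 5 = 15% with 20 μM tHGA. The calculated inhibition of 50% should therefore closely match the true reduction in virus-triggered release, within run-to-run scatter.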